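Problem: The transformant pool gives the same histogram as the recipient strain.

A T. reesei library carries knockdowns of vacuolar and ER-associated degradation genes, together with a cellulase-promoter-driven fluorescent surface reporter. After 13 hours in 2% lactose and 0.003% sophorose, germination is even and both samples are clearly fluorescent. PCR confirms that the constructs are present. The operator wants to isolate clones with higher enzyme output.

Most people first tighten the gate or rebuild the library. Neither helps if the clones have yet to differ. Degradation probably restricts yield only when secretion is intense, so retest the same pool after days of induction.

Pregrow library and parent in 2% glucose minimal medium for 24 hours at 28 °C. Pass one-tenth volume into 2% microcrystalline cellulose medium for 72 hours at 160 rpm. Convert the hyphae to protoplasts in stabilized buffer at 30 °C with lysing enzymes (10 mg/mL) and cellulase (1 mg/mL). Do not rule this out because the reporter is on the surface, as a sortable signal persists.

Filter, run at low pressure, and collect single cells from the tail beyond the parent into glucose medium containing 1 M sorbitol. Allow four days for roughly one in three to recover. If the histograms still coincide, extend induction before discarding the pool.

Evidence for this remedy is limited. Check it by comparing flask endoglucanase per unit of mycelial protein among sorted clones, random picks and a marker-matched parent.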